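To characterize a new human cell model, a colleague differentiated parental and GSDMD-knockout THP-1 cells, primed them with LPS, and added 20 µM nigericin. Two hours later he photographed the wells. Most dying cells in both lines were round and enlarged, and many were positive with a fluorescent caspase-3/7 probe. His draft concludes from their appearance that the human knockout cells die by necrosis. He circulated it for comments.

The telling detail is that cells without GSDMD were judged by shape after nigericin. In mouse macrophages, that combination can produce swelling despite active apoptotic caspases, probably through the ionophore's osmotic effects. His necrosis could therefore conceal apoptosis. The probe snapshot cannot decide, since pyroptotic cells also become positive.

Results are mixed between labs and may not transfer to THP-1 cells, so he should pilot 5 mM ATP beside nigericin, confirming that his parental cells respond to ATP. An ATP well with an NLRP3 inhibitor will expose unrelated shape changes, and temporary blebs should go unscored.

He should add the probe and 0.1 µg/mL propidium iodide two hours before stimulation, then record from baseline every few minutes for over two hours. Each cell's lag is dye onset minus probe onset. Cells that shrink and break apart with lags clearly exceeding parental values are apoptotic, whatever happens afterward. Swollen cells with parental-like lags underwent primary lysis, and discordant cells are ambiguous. Strong caspase-3 and caspase-8 cleavage on a blot would support an apoptotic assignment.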